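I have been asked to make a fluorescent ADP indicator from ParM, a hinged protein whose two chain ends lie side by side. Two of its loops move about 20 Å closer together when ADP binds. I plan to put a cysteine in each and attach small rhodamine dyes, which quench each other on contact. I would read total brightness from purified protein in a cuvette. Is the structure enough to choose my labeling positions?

Movement can be a poor guide when the labels are whole fluorescent proteins exchanging energy. In ParM, attaching those to the neighboring chain ends gives a working sensor, and more screening candidates than inserting them into the closing loops. But my labels are small dyes that quench on contact, so I need positions that bring them together in one state and separate them in the other. Choosing sites by structural change works for small-dye quenching sensors in ParM. I will pick the cysteine positions from the structures and label them as planned.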